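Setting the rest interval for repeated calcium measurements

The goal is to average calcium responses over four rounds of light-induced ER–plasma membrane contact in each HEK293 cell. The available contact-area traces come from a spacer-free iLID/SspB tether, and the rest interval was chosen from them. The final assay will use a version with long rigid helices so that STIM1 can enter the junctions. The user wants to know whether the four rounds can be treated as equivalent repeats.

Remeasure the interval with the long tether before averaging. Despite what effective concentration suggests, longer rigid spacers build larger contacts sooner, release them more slowly and leave a higher plateau. Later rounds may therefore begin with contacts already present.

Give one pulse, then track contact area under non-activating light until it stabilizes. Calculate (plateau − baseline)/(peak − baseline), and repeat stimulation only when this is indistinguishable from zero. If it stays elevated, stimulate each cell once, or try an intermediate spacer and recheck both recovery and STIM1 access.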